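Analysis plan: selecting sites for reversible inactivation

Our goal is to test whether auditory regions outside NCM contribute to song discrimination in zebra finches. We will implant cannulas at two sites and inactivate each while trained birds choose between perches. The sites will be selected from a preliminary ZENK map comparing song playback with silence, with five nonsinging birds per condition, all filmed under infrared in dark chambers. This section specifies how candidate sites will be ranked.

Sites will be ranked by expression in still listeners minus still controls. Playback provokes hopping even in darkness, and hopping induces ZENK around song nuclei. An unfiltered ranking could therefore select movement areas, whose inactivation might disrupt perch choice and mimic a perceptual deficit.

Blind scorers will count movements during sessions and the preceding hour. One cutoff, derived from resting controls before histology, will govern inclusion of awake birds. Movers will be reported separately. We will test 5/p birds, where p is the qualifying fraction, provisionally assuming half at best until piloting checks this uncertain figure.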